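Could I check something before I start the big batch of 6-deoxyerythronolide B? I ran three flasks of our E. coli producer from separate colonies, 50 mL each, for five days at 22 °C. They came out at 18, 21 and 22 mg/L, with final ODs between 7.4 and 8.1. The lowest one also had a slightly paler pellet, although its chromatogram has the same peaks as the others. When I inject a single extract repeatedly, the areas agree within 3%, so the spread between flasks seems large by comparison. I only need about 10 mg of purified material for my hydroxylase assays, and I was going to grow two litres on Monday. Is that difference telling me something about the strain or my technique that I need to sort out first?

No, there's nothing to sort out, so go ahead on Monday. Your flasks average about 20 mg/L with a variation of roughly 10%, which is good agreement for separate colonies over five days. The 3% measures only the instrument, while the flasks also differ in inoculum, aeration and extraction. A slightly paler pellet with a normal OD and the same peaks wouldn't worry me.

Even at your lowest titre, two litres gives 36 mg, so you need only about 28% recovery to get your 10 mg.

Aeration is the thing most likely to change on scaling up, so keep the same flask style and fill fraction, for example five 400 mL cultures in 2 L flasks if you used 50 mL in 250 mL. Start from a fresh plate, keep the antibiotics, induction and propionate concentration the same, and give the larger volumes time to cool to 22 °C before inducing.

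Check a small sample before harvesting, then extract two or three times with an equal volume of ethyl acetate. Save some of your current extract as a reference for the column, and follow fractions by LC-MS or anisaldehyde-stained TLC, since 6-deoxyerythronolide B barely absorbs UV. Keep the aqueous layer and side fractions until you've weighed the product.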